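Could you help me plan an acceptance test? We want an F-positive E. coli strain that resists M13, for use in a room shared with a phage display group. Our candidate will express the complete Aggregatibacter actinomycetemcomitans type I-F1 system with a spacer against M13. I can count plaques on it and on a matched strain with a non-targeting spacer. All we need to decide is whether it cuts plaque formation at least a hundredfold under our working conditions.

Your plaque assay is the right test. Counts from this system mislead when they are used to judge Cas2/3 activity, because its Cascade suppresses M13 plaques unaided and can make a dead nuclease seem functional. Your decision rests only on whether the strain resists the phage. Protection counts whichever component supplies it, so the non-targeting strain is a sufficient comparison.

1. Start three independent cultures of each strain. Use the medium, antibiotics and induction you intend for routine work, and maintain selection for the F episome if it has a marker, since M13 needs the F pilus to infect.

2. Grow the cultures at 37 °C to mid-log phase, and match their densities.

3. Make a tenfold dilution series from a single M13 stock, and use that series for both strains.

4. Mix 100 µL of each dilution with 200 µL of cells. Add 3 mL of molten top agar cooled to about 47 °C, and pour it onto a warm plate. Keep the inducers at their working concentrations in the agar. Pour a phage-free lawn of each strain as well, to confirm even growth.

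5. Incubate overnight at 37 °C. Count plates with well-separated plaques, using angled light because M13 plaques are turbid.

6. Calculate each titer as plaques divided by the product of the plated volume in milliliters and the dilution, expressed as a fraction. Divide the candidate's titer by the non-targeting strain's titer to obtain efficiency of plating. Where the candidate shows no plaques, use one plaque at the most concentrated dilution as the detection limit, and report the efficiency as below that value.

7. Accept the strain if its efficiency of plating is consistently 0.01 or lower. If it is higher, choose another spacer and repeat the test.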